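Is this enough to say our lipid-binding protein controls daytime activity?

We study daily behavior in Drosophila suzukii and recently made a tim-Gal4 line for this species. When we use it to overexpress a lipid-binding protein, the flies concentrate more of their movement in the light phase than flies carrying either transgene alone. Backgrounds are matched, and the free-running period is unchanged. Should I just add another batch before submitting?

Express two unrelated proteins with your driver and test your protein directly against them. In D. melanogaster, tim-Gal4 expression of even lacZ or luciferase can change day/night activity without disturbing period or rhythm strength. Single-transgene controls lack a driven protein, so another batch cannot exclude this. The evidence comes from melanogaster males, so you need to check your species yourself.

Build UAS-lacZ and UAS-luciferase lines with your construct's background, copy number and, if feasible, vector and insertion site. Run all three constructs with and without the driver, plus the outcrossed driver, side by side. Allow about 32 flies per genotype, five days in light-dark and at least four in darkness.

Convert each fly's mean day (D) and night (N) counts to (D − N)/(D + N), separately by lighting regime, and inspect both counts. Reporters versus their parental controls will show any artifact's size and direction.

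Claim specificity only if ANOVA with Tukey's test consistently separates your protein from both reporters and its parental controls, beyond any UAS-only differences. If the reporters mimic it, report no evidence of a specific effect.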